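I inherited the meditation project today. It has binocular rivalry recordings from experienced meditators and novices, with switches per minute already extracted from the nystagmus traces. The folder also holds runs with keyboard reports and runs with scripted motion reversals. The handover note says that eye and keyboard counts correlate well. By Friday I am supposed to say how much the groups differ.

These numbers come from a detector that presumably drops some fraction of switches and adds a background of false ones. That would lift slow switchers and lower fast ones while preserving the correlation, so plain subtraction probably undersells the difference.

I'll fit eye rate against keyboard rate per group, checking against scripted reversals because keyboard noise flattens slopes too. If the lines agree, I'll divide the group difference by their slope. If they don't, I'll subtract each group's intercept and divide by its own slope. Friday's summary gets raw and adjusted figures.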